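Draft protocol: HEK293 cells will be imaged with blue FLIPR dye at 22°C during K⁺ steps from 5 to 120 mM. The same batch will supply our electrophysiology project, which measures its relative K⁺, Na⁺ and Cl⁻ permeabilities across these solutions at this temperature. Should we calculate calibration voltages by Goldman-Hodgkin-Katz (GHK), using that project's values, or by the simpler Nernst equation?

Comments: Either choice fixes an axis before fitting, and an incorrect axis transfers its error to the slope. Borrowed permeabilities can compress the voltages, driving the dye's apparent charge from about −0.7 to −1 or beyond and understating responses. Nernst overstates responses when K⁺ doesn't dominate. Both failures require a mistaken guess about the membrane. Your permeabilities will be measured in these cells under these conditions, so use GHK as usual.

1. Record background-subtracted baseline fluorescence, F0, and each 30-second plateau, F.
2. Calculate each step's GHK voltage with the measured permeabilities.
3. Regress ln(F/F0) on voltage, and divide experimental log ratios by that slope.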